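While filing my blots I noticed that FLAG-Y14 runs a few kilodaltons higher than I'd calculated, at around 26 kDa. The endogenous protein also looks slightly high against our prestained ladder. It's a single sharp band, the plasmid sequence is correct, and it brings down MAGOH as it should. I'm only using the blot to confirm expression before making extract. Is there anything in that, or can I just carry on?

You can carry on. Y14 is about 20 kDa by sequence but normally runs a little high, probably because of its highly charged regions. FLAG adds about 1 kDa (3 kDa for 3xFLAG) and is acidic enough to slow it further, and prestained ladders can be a few kilodaltons out themselves.

The endogenous protein running high too shows that the shift isn't peculiar to your construct. With the correct sequence, a single sharp band and MAGOH binding, you have all you need to make the extract. Just note the apparent size, ladder and gel type on the blot for comparing later batches.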